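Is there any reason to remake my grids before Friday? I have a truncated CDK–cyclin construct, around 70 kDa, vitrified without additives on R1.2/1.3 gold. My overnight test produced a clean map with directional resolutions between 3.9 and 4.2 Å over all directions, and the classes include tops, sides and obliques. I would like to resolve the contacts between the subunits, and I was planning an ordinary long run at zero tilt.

Keep your grids and run as planned. Complexes of this size sometimes present almost exclusively one face to the beam, leaving the map much worse along one axis. In that situation I would suggest fresh grids with a short, lysine-rich peptide additive, because extra movies would mostly repeat the same view.

Your resolution is practically the same in every direction, however, and your varied classes agree with that. An additive has no orientation problem to fix, and tilting would just lengthen the path through the ice. Spend Friday gathering more particles.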